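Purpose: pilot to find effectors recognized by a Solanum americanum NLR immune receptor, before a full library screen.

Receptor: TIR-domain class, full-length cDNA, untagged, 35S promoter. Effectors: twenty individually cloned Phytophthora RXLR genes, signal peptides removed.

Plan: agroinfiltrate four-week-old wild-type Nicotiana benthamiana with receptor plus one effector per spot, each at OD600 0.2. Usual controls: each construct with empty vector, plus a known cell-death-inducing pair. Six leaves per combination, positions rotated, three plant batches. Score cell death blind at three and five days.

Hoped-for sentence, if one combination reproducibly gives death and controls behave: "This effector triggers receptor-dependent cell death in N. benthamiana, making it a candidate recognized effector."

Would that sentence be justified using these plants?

Visible collapse registers cell death from any cause, so the sentence depends on showing that both constructs are needed. Effector toxicity, or recognition by a native N. benthamiana receptor, would appear with effector plus empty vector. Autoactivity of the overexpressed receptor would appear with receptor plus empty vector. Those controls also match the bacterial load, while rotation, blind scoring and three batches address leaf position, observer bias and plant condition.

Real recognition could give no death if the host lacked the downstream machinery. TIR-domain receptors signal through EDS1 and helper NLRs, with cell death depending chiefly on SAG101 and NRG1. Wild-type N. benthamiana has this pathway, so the receptor class presents no inherent obstacle. Poor expression or suppression by an effector could still hide a match, but the sentence makes no claim about negative combinations.

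Death confined to the pair could also arise without direct recognition. An effector might alter a host protein that the receptor monitors, or raise receptor abundance enough to cause autoactivity. The first is a form of recognition, and the second would be a matter for follow-up. In both cases, the death would still be triggered by the effector and dependent on the receptor. The wording claims no physical binding, names the host tested, and calls the effector only a candidate.

If one combination reproducibly gives death and the controls behave, the sentence is justified using these plants, and the pilot should go ahead as planned.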